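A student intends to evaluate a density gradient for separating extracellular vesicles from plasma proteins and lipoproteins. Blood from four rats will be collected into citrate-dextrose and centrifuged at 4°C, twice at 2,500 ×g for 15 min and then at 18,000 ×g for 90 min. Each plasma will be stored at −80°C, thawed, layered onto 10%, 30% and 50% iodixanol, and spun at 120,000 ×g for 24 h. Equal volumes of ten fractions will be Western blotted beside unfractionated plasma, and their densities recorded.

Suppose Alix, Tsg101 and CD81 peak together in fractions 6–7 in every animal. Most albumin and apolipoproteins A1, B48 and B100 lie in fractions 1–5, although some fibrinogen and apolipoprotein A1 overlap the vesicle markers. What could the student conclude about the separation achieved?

The student could conclude that the gradient reproducibly separates vesicle markers from most of the albumin and lipoproteins, giving vesicle-enriched, but not pure, material in fractions 6–7.

Alix and Tsg101 are internal vesicle proteins and CD81 is a membrane protein, so their shared peak in all four rats supports a vesicle band. The recorded densities can be compared with the roughly 1.1 g/ml expected in iodixanol. Because equal volumes were loaded, each blot shows where that protein is most concentrated. Most albumin and most of the chylomicron, VLDL, LDL and HDL markers remain in fractions 1–5. The overlapping apolipoprotein A1 is consistent with some HDL, whose density overlaps that of vesicles, and the fibrinogen shows that some plasma protein also remains.

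Freezing might seem a concern, since it can rupture or aggregate particles. To alter this conclusion, though, one thaw would have to relocate the bulk of a marker. Extensive rupture would tend to separate Alix and Tsg101 from CD81, and extensive aggregation would tend to smear the profiles, whereas the markers peak together, apart from most contaminants. Platelets and large debris were also removed before freezing, leaving little to fragment. The single thaw therefore does not change the reading.

Fractions 6–7 are the ones to pool for vesicle work, described as depleted of albumin and lipoproteins but containing residual apolipoprotein A1 and fibrinogen.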